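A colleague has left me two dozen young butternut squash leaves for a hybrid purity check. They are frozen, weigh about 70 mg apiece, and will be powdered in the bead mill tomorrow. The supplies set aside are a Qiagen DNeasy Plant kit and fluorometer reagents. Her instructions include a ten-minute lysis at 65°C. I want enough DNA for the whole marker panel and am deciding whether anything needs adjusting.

Column yield depends on how well DNA binds as well as how much is released. In the CTAB-based Norgen kit, heating young squash tissue can reduce recovery, perhaps by dissolving contaminants that interfere with binding. My kit is DNeasy, however, which lyses with SDS. The limited evidence for that chemistry shows no advantage to omitting heat, and I might lose DNA by trying. Having squash in the tube is therefore not enough to justify a change. I will keep her ten minutes at 65°C and quantify as usual.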